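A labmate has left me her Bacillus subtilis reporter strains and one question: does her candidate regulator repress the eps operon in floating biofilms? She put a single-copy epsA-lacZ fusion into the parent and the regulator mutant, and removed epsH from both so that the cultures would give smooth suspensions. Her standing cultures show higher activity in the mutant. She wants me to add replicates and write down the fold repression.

I will remake the comparison with epsH and all other matrix genes intact, grow it under pellicle conditions, and report that mutant-to-parent ratio with its interval. A shared polysaccharide deletion can interact with the regulator mutation, turning almost nothing into roughly twofold, and extra replicates would never reveal that.

Her pair will run alongside as a separate interaction test, using a two-way ANOVA on log activity. The precedent is just one regulator and promoter in another species, so her ratio may hold, but the intact pair decides.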